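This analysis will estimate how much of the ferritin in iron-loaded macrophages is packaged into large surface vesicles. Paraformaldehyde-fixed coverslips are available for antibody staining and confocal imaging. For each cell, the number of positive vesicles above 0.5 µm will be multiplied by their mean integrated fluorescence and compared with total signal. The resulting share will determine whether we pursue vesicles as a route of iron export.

Because each lost vesicle lowers this share, we will avoid standard permeabilization; even 0.01% SDS with 0.004% Triton X-100 can cause detachment. Coverslips will receive 0.0015% SDS with 0.0006% Triton in PBS for 8 minutes at room temperature, one gentle wash, and detergent-free staining. Approximately half the vesicles may nevertheless be lost, so counts will be lower bounds, and a small share alone will not end the project. As these conditions are not broadly validated, we will compare pre-staining and post-staining transmitted-light counts and include isotype and no-detergent controls.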